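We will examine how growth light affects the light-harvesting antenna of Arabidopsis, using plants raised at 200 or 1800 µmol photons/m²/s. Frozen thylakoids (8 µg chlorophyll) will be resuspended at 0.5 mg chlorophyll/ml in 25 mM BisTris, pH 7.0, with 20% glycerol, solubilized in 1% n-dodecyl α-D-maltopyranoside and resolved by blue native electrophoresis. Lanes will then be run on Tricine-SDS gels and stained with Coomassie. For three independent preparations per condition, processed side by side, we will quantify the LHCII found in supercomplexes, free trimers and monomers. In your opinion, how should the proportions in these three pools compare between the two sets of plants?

Acclimation to strong light reduces the amount of LHCII per photosystem II core. The loss falls mainly on the loosely associated extra trimers and the moderately bound M trimers, while strongly bound S trimers are largely retained. High-light plants should therefore have fewer free trimers and smaller supercomplexes. Sustained strong light also favours antenna turnover and monomerization.

Solubilization could distort these pools by detaching trimers from cores or splitting them into monomers. Some detachment is certain, so free trimers on the gel include those that were weakly connected in the membrane. However, α-dodecyl maltoside is mild, a detergent-to-chlorophyll ratio of 20:1 by mass is ordinary, and LHCII trimers are generally stable under such conditions when kept cold. To create the difference between treatments, the detergent would have to act substantially more harshly on one set. High-light membranes contain somewhat more protein and lipid per chlorophyll, but detergent is in excess in both, and processing is side by side. The effect should influence the absolute percentages much more than the direction of the comparison.

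The monomer region also contains CP24, CP26 and CP29, which would inflate that pool if counted as LHCII. The second dimension largely addresses this, provided that the Lhcb1 and Lhcb2 spots are integrated separately from their neighbours. Expressing each pool as a fraction of the lane's total LHCII also removes the effect of loading equal chlorophyll.

The likeliest result is that plants grown at 1800 µmol photons/m²/s will have a larger proportion of LHCII in monomers and a smaller proportion in free trimers than those grown at 200. The supercomplex share should be similar or modestly lower, with a shift from C2S2M2 towards C2S2 and smaller forms. That share is the least certain, because total LHCII falls too. The comparison is sound, with the proportions reported as those recovered after mild solubilization.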